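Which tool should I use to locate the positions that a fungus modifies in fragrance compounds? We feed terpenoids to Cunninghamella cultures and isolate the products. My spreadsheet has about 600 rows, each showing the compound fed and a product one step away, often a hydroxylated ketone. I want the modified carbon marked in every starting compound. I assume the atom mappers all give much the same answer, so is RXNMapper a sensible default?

They can differ a lot here, so default to maximum common substructure alignment and mark the changed atoms. Your rows never show where the new oxygen comes from. RXNMapper may map the ketone oxygen onto the hydroxyl, falsely marking the ketone too. This probably underlies its roughly threefold excess of partly right labels. LocalMapper keeps pace with substructure alignment. That ranking has narrow support, so test it on fungal products you have annotated yourself. Keep exact, partial and neighbour-only hits apart, and check partial hits for borrowed oxygens.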